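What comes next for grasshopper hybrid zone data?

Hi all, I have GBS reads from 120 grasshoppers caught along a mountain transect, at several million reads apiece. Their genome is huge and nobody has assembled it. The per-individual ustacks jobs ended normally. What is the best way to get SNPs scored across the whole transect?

Run ustacks a second time, with `-m 1 -M 2 -N 4`, on everyone's consensus sequences in one FASTQ (unique headers identifying individuals, fixed high qualities). This replaces cstacks, which can throw away the majority of shared tags without complaint, notably the heavily sequenced ones.

Discard clusters seen in fewer than 60 individuals. Then self-blastn the remainder and keep one tag wherever identity reaches 98%, or alleles will split their reads and conceal SNPs. Only then align and call variants.

The evidence involves plants and older software, so benchmark against cstacks yourself.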